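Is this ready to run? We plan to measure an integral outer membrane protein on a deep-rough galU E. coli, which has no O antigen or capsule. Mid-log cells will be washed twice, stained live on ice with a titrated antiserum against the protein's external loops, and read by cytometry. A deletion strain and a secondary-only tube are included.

Most people would worry about long LPS chains hiding the loops, but your strain has none.

What caught my eye was the omission of fixation, since shunning a treatment for the signal's sake sometimes gives the worse measurement. Pigmented rat eyes, for example, dissect more cleanly after brief formalin and still keep most of the drug being assayed. In deep-rough bacteria with an amino-bearing capsule, live staining can be faint and variable, and dilute formalin beforehand helps, probably by fastening down polymer that would otherwise be shed.

That penalty requires a target that can come loose. Yours is embedded in the outer membrane, and buffer washes won't extract it. Go ahead and stain live, subtract the secondary-only fluorescence, and judge specificity against the deletion strain as planned.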